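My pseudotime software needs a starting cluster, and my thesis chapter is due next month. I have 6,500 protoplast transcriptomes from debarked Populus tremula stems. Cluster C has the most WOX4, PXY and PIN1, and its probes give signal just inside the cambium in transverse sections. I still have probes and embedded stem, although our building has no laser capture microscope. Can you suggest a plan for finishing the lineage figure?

Identify your ray, vessel and fiber clusters against microdissected transcriptomes before entering any root. C may be ray parenchyma, which can top the list for those genes after the initials are pulled off with the bark. Rays extend through the zone you stained, so your images fit either identity. Choosing wrongly would turn the end of a lineage into its beginning.

Ask an outside facility for references from matching internodes, or use existing poplar microdissection data as a second choice. For each cluster, calculate transcriptome-wide correlation with each cell type and tally the upregulated genes they share. Where the two agree, fix an endpoint. Then work backward toward distinct ray and fusiform precursors, presenting these as hypotheses.

Labs have had mixed results on this point, so examine C directly. Score its photosynthesis genes and hybridize your probes to tangential sections. Even if references never arrive, photosynthetic expression plus signal that follows rays justifies the label "putative ray parenchyma," with development heading toward C. If the evidence is unclear, submit the figure with C unassigned and no arrows.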